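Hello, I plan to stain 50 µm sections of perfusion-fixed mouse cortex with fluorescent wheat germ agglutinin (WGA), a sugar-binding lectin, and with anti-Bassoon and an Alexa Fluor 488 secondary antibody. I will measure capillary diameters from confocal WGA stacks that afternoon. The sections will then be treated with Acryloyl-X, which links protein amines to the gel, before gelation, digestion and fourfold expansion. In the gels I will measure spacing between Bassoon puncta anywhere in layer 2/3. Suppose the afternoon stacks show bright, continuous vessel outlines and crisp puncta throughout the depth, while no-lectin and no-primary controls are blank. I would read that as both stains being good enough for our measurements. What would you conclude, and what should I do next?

The two stains have different jobs, so the question is whether either could look convincing that afternoon and still fail at its own measurement.

Crisp puncta could come from secondary antibody aggregates, tissue autofluorescence or WGA bleeding into the green channel. All of these should persist without the primary, provided that control contains the lectin, and yours is blank. Off-target binding by the primary would escape this control, but Bassoon is a well-established synaptic marker, and nothing you describe suggests a problem with the antibody. Poor penetration would leave a dim centre, which you do not see.

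The vessel outlines could be autofluorescence, but the no-lectin control rules that out. WGA also binds sugars outside vessels, although that background would hardly imitate continuous tubes with measurable walls. The diameters will, of course, describe fixed capillaries.

A more serious possibility is that a bright stain disappears during processing, since a stack taken beforehand looks identical whether or not the label will be retained. Sugars are generally poorly anchored by Acryloyl-X, so it is tempting to worry about WGA. However, the lectin is itself a protein with amines, and your diameters will already be recorded before gelation. You also do not need vessels as landmarks, because any part of layer 2/3 will serve. Even complete loss of WGA would cost you neither measurement.

Only the Bassoon signal has to survive. The secondary antibody is present when you add Acryloyl-X, so its dye-bearing fragments can be linked to the gel. Alexa Fluor 488 tolerates polymerisation and digestion well, which is general knowledge of the method and not something your stacks demonstrate. Expansion will dilute the signal, but bright starting puncta normally remain measurable, and any bleaching from the afternoon is confined to fields you need not revisit.

I would conclude, with good confidence, that both stains are adequate for what you want. Measure the capillaries, then anchor, gel, digest and expand as planned, converting Bassoon spacings to tissue scale with the gel's expansion factor as usual.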